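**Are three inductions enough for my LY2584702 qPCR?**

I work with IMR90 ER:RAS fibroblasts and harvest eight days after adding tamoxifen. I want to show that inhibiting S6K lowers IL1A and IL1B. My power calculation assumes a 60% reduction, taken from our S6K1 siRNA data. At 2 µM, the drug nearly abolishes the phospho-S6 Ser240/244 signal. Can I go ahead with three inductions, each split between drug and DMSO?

**Best answer:** Borrowing the siRNA effect once phospho-S6 disappears is common, but it overestimates this drug. Single-kinase knockdown lowers cytokines while hardly touching phospho-S6, whereas LY2584702 removes that signal and only slightly lowers your transcripts.

Use 20% as a planning guess, which is 0.32 cycles, and be prepared for no detectable change. Estimate the standard deviation s of paired ΔCt differences from your three inductions, then run about 9.5(s/0.32)² + 3 pairs. That gives 80% power at two-sided α = 0.025 per gene, and means about fifteen pairs if s is 0.35.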